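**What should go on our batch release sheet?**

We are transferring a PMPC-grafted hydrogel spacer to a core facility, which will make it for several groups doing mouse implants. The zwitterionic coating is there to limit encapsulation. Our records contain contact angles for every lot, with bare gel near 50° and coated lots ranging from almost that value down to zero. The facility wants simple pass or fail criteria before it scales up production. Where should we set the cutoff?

**Best answer**

The usual choice is to pass everything below some low angle, but that could select your worst lots. Complete wetting on a gel like yours suggests a brush micrometres thick. Such growth can roughen the surface and produce much heavier capsules than leaving it uncoated. A short, smooth, protective brush may fail your cutoff because it barely alters wetting.

I would put these requirements on the sheet instead.

1. The bath must contain sacrificial initiator, for example 50 mM 2-hydroxyethyl 2-bromoisobutyrate with 500 mM monomer. This is what keeps the chains short.
2. Estimated chain length must be about ten units. Calculate it as conversion × [monomer]/[free initiator], taking conversion from vinyl NMR loss against an internal standard.
3. RMS roughness must not exceed that of bare gel under identical optical profilometry settings. Remake severalfold rougher lots with more free initiator.
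4. Surface phosphorus must confirm grafting, and residual copper should be measured.

Keep recording the angle, and investigate any lot that reads zero. The biological evidence is limited, so check capsules around passing spacers and bare controls before scaling up.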